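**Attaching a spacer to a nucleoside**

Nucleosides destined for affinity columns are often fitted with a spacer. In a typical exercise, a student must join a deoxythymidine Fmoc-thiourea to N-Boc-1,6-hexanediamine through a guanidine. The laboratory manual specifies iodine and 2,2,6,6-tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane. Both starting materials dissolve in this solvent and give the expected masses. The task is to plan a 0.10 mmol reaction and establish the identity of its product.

Begin by classifying the nitrogen that will form the new bond. The reaction passes through a carbodiimide, made from the thiourea by iodine and base. If the incoming amine is secondary, as a morpholino NH is, TMP competes for this intermediate in spite of its four methyl groups, and TMP adducts dominate the side products. Such couplings call for a large excess of N-ethylmorpholine instead.

In N-Boc-1,6-hexanediamine, one nitrogen is protected as a carbamate and the other is an unhindered primary amine. Primary amines couple well in the presence of TMP, so the manual's base is appropriate. Its solvent can also stay, since both reactants dissolve.

Proceed in the usual way, treating these amounts and times as starting points.

1. Dissolve the spacer amine (0.11 mmol) in 2–4 mL of dry 3:1 acetonitrile/dichloromethane.
2. Introduce iodine (0.12 mmol, 30 mg), followed by TMP at the loading in the manual.
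3. Add the nucleoside thiourea (0.10 mmol) and stir at room temperature.
4. Examine the mixture by TLC or LC-MS after 15, 30 and 60 minutes, allowing longer if thiourea persists.
5. Strip off the solvent, take up the residue in ethyl acetate, and wash with aqueous thiosulfate to remove leftover iodine.
6. Dry and concentrate the organic layer, then purify by chromatography.

Loss of the starting material does not establish that the spacer is attached. Add the neutral masses of the two reactants and subtract 33.99 Da, for the formal loss of hydrogen sulfide, to obtain the product mass. A compound 15.98 Da lighter than the thiourea is the urea and points to water in the reaction. One that is 222.07 Da lighter than the product has lost Fmoc. Once its mass and purity are confirmed, the product can be carried forward.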